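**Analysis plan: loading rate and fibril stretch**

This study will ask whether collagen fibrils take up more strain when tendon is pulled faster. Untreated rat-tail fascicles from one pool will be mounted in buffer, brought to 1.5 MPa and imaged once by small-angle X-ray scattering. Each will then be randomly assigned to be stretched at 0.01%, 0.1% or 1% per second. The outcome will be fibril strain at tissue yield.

Fibril strain will be calculated in the standard way, as (D − D₀)/D₀, with D₀ taken from each fascicle's image at 1.5 MPa.

That measure becomes ambiguous when groups differ systematically in their starting period. This happens in rat-tail tendon incubated in 30 mM methylglyoxal, which shortens D₀ by some 1–2 nm, so that greater strain need not mean a longer final period. In the present design, D₀ is recorded before allocation, while all fascicles have been handled alike. The assigned rate cannot affect it, and any starting differences are chance variation covered by the statistical analysis. No separate comparison of absolute periods is required.

Yield will be identified on each tissue stress–strain curve by a 0.2% strain offset, and the corresponding scattering frame will supply D. Each fascicle will contribute one strain value. We will compare the three rates by one-way analysis of variance and report mean differences with 95% confidence intervals, accompanied by yield stress. Conclusions about loading rate will rest on ordinary fibril strain.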